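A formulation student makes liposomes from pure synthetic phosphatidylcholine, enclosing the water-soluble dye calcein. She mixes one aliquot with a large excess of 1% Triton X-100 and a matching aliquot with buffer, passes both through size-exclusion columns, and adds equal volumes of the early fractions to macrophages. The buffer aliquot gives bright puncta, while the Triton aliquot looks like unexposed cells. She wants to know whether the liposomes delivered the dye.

Compare the two aliquots directly, after subtracting the fluorescence of unexposed cells from each. The loss of signal supports delivery by liposomes. A Triton control needs more scrutiny when ultracentrifuged extracellular vesicles are treated briefly and then labeled with CFSE, because surviving vesicles or protein aggregates can take up that dye, elute early, and produce puncta. These liposomes, however, contain no protein, and calcein is merely trapped inside them. Excess detergent releases it, and the column separates it from the early fractions. The student can accept the control as it stands.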